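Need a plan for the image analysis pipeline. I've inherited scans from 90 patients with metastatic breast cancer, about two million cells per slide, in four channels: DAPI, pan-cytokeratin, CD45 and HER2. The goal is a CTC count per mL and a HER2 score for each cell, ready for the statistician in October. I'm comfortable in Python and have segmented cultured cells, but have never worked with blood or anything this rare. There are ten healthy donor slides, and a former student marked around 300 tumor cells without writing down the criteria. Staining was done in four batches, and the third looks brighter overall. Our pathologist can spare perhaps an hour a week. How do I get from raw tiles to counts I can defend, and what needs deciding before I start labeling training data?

I'd segment every nucleus, shortlist candidates generously and have a human confirm each CTC, since even one false positive per 100,000 cells gives 20 per slide.

Before labeling, agree written criteria with the pathologist: an intact nucleus, cytoplasmic cytokeratin and no CD45 for conventional CTCs, with rules for clusters and uncertain cells. Keep HER2 out of that definition. Give single cells with both cytokeratin and CD45 their own label, because some real CTCs carry CD45, and labeling them as leukocytes trains the model to discard them. Confirm the blood volume each slide represents, and reserve about 20 patients across batches for testing.

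Flat-field correct the tiles, flag blur, segment with StarDist or Cellpose, expand masks slightly and remove duplicates at overlaps. Normalize cytokeratin and CD45 to each slide's leukocytes. Check batch three for saturation, exposure changes and confounding with patient group.

Shortlist on cytokeratin regardless of CD45, then rank with a random forest on intensity and shape, moving to a neural network only if review remains unmanageable. Relabel the student's 300 cells blind, mixed with donor artifacts. Spend the pathologist's hour on galleries of ambiguous cells plus a random sample for agreement. Estimate false positives for each class from donor slides withheld from training, and misses by searching below your cutoff.

Report HER2 as continuous, background-subtracted intensity, because clinical categories need calibrators such as cell lines stained in each batch. Freeze the pipeline by August, and give the statistician raw counts, volumes and batch alongside conventional CTCs per mL. List double positives and their HER2 scores separately, since images alone can't prove tumor origin and established prognostic cutoffs exclude them.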